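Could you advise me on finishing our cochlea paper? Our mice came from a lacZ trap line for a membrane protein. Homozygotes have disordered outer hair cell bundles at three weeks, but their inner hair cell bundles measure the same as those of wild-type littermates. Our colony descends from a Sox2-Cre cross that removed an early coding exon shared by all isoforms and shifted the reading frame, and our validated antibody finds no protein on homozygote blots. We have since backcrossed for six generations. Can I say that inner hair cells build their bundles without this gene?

Go ahead with the littermate comparison in the mice you have, and put a confidence interval on the inner hair cell difference.

A spared cell type is doubtful when a trap leaves the coding exons in place. Some transcripts can then skip the cassette and make enough protein for the less demanding cells. Your line, however, lost a shared coding exon through the germline, and the blot confirms that the protein is gone. Skipping the cassette cannot restore that exon. You already have a verified deletion, so another allele is unnecessary.

Score bundles blind to genotype, at matched positions along the cochlea. Average the cells within each mouse and treat mice as the replicates. Keep heterozygotes as their own group, and test directly whether the genotype effect differs between inner and outer hair cells.

If the interval excludes a defect large enough to matter, say that the gene is required for normal outer hair cell bundles and dispensable for the inner bundle features you measured at three weeks.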